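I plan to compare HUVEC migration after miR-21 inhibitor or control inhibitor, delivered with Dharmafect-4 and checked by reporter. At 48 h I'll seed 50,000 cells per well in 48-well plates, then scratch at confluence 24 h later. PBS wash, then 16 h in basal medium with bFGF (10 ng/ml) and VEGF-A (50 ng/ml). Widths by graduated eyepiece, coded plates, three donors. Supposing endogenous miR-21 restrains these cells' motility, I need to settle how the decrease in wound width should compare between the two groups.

I start from the direction of the perturbation. The inhibitor blocks endogenous miR-21, so if that miRNA restrains motility, inhibiting it should let cells at the wound edge advance faster. The scratch is measured about 72 to 88 hours after transfection, which makes me wonder whether inhibition lasts. Chemically modified inhibitors generally act for several days, and cells seeded this densely have little room to dilute them by dividing. Reading the reporter near the time of the scratch would cover that.

Could division masquerade as migration? miR-21 can influence proliferation, and both bFGF and VEGF-A are mitogens. However, these cells start from a contact-inhibited monolayer and spend only 16 hours in basal medium, whereas HUVECs take roughly a day or more to double even in complete medium. Cells released from quiescence would mostly not reach mitosis before the measurement. Only the difference in division between groups matters, and it would have to be large to shift the wound edge appreciably. Reseeding equal numbers also removes most of any earlier growth difference, so I would not expect proliferation to change the answer.

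I also wonder whether both wounds could close and hide the effect. At a rough 10 to 20 µm per hour for each edge, the gap would shrink by about 300 to 650 µm. A narrow scratch could therefore close, but a typical pipette-tip wound of roughly 700 µm or more should usually remain measurable, especially in basal medium.

I therefore expect a greater decrease in wound width with the miR-21 inhibitor than with the control inhibitor, leaving a narrower gap at 16 hours. I would calculate starting width minus final width for each well and compare the groups within each donor. The premise sets the direction of that difference, although not its size.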